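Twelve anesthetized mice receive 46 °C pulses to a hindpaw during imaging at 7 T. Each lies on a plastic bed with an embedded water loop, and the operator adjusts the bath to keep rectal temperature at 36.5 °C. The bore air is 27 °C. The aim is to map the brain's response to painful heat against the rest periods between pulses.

Calling those rest periods free of noxious heat could be wrong. At steady state, the bed supplies heat loss L minus metabolic heat M. Conduction through contact area A, with conductance h per unit area, gives hA(Tcontact − Tcore) ≈ L − M. Therefore:

Tcontact ≈ Tcore + (L − M)/(hA).

Cool air raises L, and A is small, so contact can reach a noxious 44–47 °C with the back near 35 °C. Because these terms vary between rigs, measure the interface over the loop. Above about 39 °C, warm the enclosure to roughly 36 °C, shrinking L − M so that the bed can run cooler.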